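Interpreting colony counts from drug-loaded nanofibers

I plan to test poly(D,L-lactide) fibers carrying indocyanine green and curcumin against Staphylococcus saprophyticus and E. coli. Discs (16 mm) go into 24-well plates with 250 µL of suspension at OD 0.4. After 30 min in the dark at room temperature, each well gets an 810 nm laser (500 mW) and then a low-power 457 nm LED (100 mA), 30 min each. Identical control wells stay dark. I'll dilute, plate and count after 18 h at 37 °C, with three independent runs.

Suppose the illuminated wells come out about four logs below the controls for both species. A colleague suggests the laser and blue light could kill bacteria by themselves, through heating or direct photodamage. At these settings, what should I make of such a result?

My dark wells contain the same loaded discs, so dark toxicity and adhesion to the fibers should largely cancel. The effects of light alone don't cancel, so I need to ask whether they could approach four logs.

The laser delivers 900 J, roughly 450 J/cm² if spread across the well. That sounds large, but bacteria barely absorb at 810 nm, and a water layer just over a millimeter deep absorbs roughly 0.3%. That is only a milliwatt or two. Even allowing for the plastic and polymer, I expect a few degrees of warming at most without dye, far short of the 50 to 60 °C needed for substantial killing. With indocyanine green, the small volume could become much hotter, but that heating is an action of the formulation.

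Blue light can excite bacterial flavins and porphyrins. An LED at 100 mA and about 3 V draws 0.3 W, and probably delivers some tens of milliwatts to the well, or roughly tens of J/cm². At 457 nm, several logs of killing without a photosensitizer generally requires hundreds of J/cm² or more. I might expect a fraction of a log, but four in both species is implausible.

Illuminated wells may also evaporate more. Even losing half the liquid would shift counts per milliliter by only 0.3 log, and upward, so this matters only if the discs actually dry out, which would be easy to see.

I would read the result as real, light-activated killing by the loaded fibers, about 99.99% relative to the dark wells. Illuminated drug-free discs would answer the colleague directly, and I expect them to show little loss. The result doesn't separate dye-driven heating, curcumin release and photodynamic damage, so I would record the well temperature and test each light separately before assigning a mechanism.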